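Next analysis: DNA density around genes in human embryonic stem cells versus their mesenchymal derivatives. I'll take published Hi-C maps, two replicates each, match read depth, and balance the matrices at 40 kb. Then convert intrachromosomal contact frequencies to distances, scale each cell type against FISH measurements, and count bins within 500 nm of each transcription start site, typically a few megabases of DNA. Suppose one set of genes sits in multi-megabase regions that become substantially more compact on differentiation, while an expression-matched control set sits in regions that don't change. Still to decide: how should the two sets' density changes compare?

The genes in compacting regions should show a clear rise in DNA density in the mesenchymal cells, while the controls should stay near zero change, with some replicate scatter.

Compaction raises contact frequencies within a region, which shortens the inferred distances and brings more bins inside the 500 nm sphere around each start site. As a rough guide, a 20% reduction in distances would put about 1.5 to 2 times as much DNA inside it, depending on how the chromatin folds. Control regions keep their distances and therefore their counts. Matching read depth and scaling each cell type against FISH make those counts comparable, and expression matching keeps the two sets similar in transcriptional activity.

A 40 kb bin is far larger than a promoter, so could it blur the difference away? It could if the change were confined to a few nucleosomes or a short loop. Here each sphere holds a few megabases, roughly 50 to 100 bins, and the compaction itself extends over megabases. Misplacing a few bins at the boundary shifts a count by several percent, affects both sets and both cell types, and largely averages out across genes. Finer maps would add local detail while preserving this contrast.

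I will keep the 40 kb matrices and compare per-gene log ratios of mesenchymal to stem cell density, expecting a positive shift for the compacting set and controls centred on zero.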